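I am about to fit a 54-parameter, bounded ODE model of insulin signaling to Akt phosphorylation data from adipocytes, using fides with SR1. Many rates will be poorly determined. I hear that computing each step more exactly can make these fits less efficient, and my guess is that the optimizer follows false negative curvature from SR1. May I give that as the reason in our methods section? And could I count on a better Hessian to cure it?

No on both counts. You can state the effect itself: for biochemical models of this kind in fides, with SR1 or Gauss-Newton, exact subproblem solutions usually yield fewer successful starts per gradient evaluation than solutions in the gradient–Newton plane. Add that the outcome is not uniform across labs.

Your explanation is plausible but unproven. Negative curvature cannot be the whole story, since the gap also appears with Gauss-Newton, which has none. The exact step may be more sensitive to Hessian errors generally, or the solvers may differ in how they treat bounds and nearly singular matrices. A better Hessian therefore isn't an assured cure. At most, write that Hessian errors "may contribute."

Justify your choice by performance on the insulin model. Launch both solvers from one set of about 100 starts under the same settings, and add more if successes are rare. Define success as ending within two negative log-likelihood units of the best combined result, and report both the counts and the counts per gradient evaluation. Adopt the two-dimensional solver unless those figures clearly favor the exact one.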